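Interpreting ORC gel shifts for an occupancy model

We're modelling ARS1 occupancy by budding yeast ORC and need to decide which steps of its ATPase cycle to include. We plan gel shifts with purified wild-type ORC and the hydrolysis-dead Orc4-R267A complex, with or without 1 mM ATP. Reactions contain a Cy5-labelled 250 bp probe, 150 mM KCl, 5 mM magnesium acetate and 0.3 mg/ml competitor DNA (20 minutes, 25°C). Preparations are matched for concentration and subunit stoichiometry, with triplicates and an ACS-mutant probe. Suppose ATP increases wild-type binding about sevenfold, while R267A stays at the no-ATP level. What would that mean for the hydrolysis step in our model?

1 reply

The tempting inference is that ORC must hydrolyse ATP to bind ARS1, so it is worth asking what else could produce that pattern. Nonspecific binding is an unlikely explanation, given your competitor DNA and ACS-mutant probe. Unequal protein or a missing subunit is largely excluded by your matching, although correct stoichiometry does not guarantee an active preparation.

Nucleotide carried through purification could matter, because a complex that cannot hydrolyse ATP might arrive already loaded and ignore any more. However, that predicts strong binding in both mutant lanes. If you mean that both sit at the low wild-type baseline, carryover doesn't explain it.

The harder issue is the substitution itself. Arg267 is the arginine finger that Orc4 inserts into the Orc1 ATP site, next to the gamma phosphate. Replacing it removes catalysis, but also removes a contact that could help sense bound ATP or stabilise that interface. Your comparison cannot separate failure to hydrolyse from failure to adopt the ATP-bound, DNA-binding state. Moreover, yeast ORC is understood to recognise origins with ATP bound, and origin DNA suppresses its ATPase. A clean hydrolysis block should therefore preserve binding, and I would have expected R267A to shift the probe well. Your hypothetical result would make me suspect that preparation, or an additional defect under these conditions, before revising the mechanism.

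I would model ATP binding followed by DNA binding, with no hydrolysis requirement for association, and add one condition to the gels: wild-type ORC with 1 mM ATPγS. Use a fresh, high-purity stock, since contaminating ADP could weaken the response. If it gives comparable stimulation, nucleotide binding suffices and the mutant is failing for another reason. If it doesn't, the question stays open, because the analogue is an imperfect mimic too. I am quite confident it will support binding. Hydrolysis could still influence residence time or repeated helicase loading in cells, but these endpoint shifts would not give you a rate for it.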